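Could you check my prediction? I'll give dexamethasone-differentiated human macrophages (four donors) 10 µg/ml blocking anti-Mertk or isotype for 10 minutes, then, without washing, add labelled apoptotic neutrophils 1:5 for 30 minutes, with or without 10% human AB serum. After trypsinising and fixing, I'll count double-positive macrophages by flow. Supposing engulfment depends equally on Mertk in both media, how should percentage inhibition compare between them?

Human serum contains soluble Mer, the shed ectodomain of the receptor, which could act as a decoy for your antibody in the serum arm alone. If it absorbed enough antibody, blockade would weaken and serum would appear to open a Mertk-independent route.

The amounts rule that out. Your 10 µg/ml of IgG is about 67 nM. Soluble Mer circulates at roughly a few to a few tens of ng/ml, so 10% serum supplies a few ng/ml at most, or less than about 0.1 nM. That leaves antibody in excess by several hundredfold or more, and even a tenfold underestimate of soluble Mer would barely change the free concentration. The antibody also has a ten-minute head start and stays in the well throughout, so any that dissociates from the cells can be replaced.

Soluble Mer can bind the bridging ligands too, but 10% serum provides roughly 10 nM free protein S, again a large excess. Any small effect there would also be shared by the serum isotype control.

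Percentage inhibition should therefore be about the same in both media, within donor and assay variation. Absolute uptake may well be higher with serum, because protein S bridges phosphatidylserine on the neutrophils to Mertk. For illustration, a fall from 50% to 20% double-positive macrophages with serum and from 20% to 8% without it would be 60% inhibition in each case, despite the different drops in percentage points.

Calculate inhibition for each donor as 100 × (1 − anti-Mertk/isotype), using the isotype value from the same medium, and compare the four pairs. Under your assumption, they should show no consistent shift with serum.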